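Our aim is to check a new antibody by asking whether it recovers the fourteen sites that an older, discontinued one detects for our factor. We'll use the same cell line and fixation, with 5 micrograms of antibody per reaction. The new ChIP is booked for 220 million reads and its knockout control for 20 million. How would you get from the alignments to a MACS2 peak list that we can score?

Before scoring a reagent, look at what else could lower its score. You have a measurement far larger than its reference, and the arithmetic that equalises such a pair can have effects of its own, which a truly matched pair wouldn't show.

In this case MACS2 would scale the ChIP down elevenfold. With a factor that binds so rarely, using every read can give around half the peaks of a sample matched to the control. That is unexplained, and rests on one factor and an early release, but you could recover seven of fourteen sites and reject a perfectly good antibody.

I would match the depths by sampling reads, as the built-in scaling doesn't achieve the same thing. Before deduplication, make five subsets of 22 million reads with `samtools view -b -s 1.1`, using seeds 1 to 5 before the decimal point. Call each against the knockout at q = 0.05. Run the full file alongside, and don't score it if it yields fewer peaks.

Then give weaker sites their chance. Estimate fragment length L by strand cross-correlation, and repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`. Most candidates will be noise, so run irreproducible discovery rate analysis on every pair and keep those consistently passing 0.01. When that list agrees with the default subset calls, score it against your fourteen sites.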